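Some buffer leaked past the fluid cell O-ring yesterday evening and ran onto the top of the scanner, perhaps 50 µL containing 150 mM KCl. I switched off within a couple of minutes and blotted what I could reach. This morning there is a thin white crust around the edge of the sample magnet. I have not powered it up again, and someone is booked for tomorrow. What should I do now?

Leave it off and warn the next user that tomorrow is doubtful. The crust is dried salt, and any that reached the piezo can cause arcing at high voltage.

- Photograph it, tell the instrument manager, and ask the manufacturer whether your scanner is sealed.
- Unplug and remove the scanner. Holding it top down, lift the crust with swabs barely dampened with deionised water, since alcohol dissolves KCl poorly. Avoid pressing on the magnet, as the piezo is brittle.
- Dry it over desiccant for 24 to 48 hours without heat.

If the salt stayed outside an intact seal, test on a calibration grating, stopping at any crackling or erratic movement. If it entered a gap, send the scanner for service without powering it, because drying leaves the salt behind.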